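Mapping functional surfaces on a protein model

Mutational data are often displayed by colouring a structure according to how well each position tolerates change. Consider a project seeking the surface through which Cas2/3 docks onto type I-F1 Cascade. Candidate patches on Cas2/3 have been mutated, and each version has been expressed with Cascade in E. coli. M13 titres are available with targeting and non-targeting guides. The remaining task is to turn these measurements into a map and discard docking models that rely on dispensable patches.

The natural first move is to colour each patch by its loss of phage protection. This can discard the correct model. Cascade alone can block M13, in which case a Cas2/3 that never docks appears fully functional. Non-targeting guides give no warning, because they also eliminate Cascade binding.

Build the map from a measurement that depends on Cas2/3. Introduce a multicopy plasmid with the PAM and a fully matched target into each mutant, wild type, and cells expressing only Cascade and the guide. Transform a non-target plasmid in parallel. Count dilutions on inducing medium that selects every plasmid, and obtain at least three independent values of I, the ratio of non-target to target transformants per microgram.

Anchor the inactive end of the colour scale at the Cascade-only I, since binding alone appreciably lowers transformation. Anchor the active end at wild type. Proceed only if these anchors are separated well beyond replicate variation, and check decisive mutants with purified proteins, since lost activity need not mean lost docking.

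Protection by Cascade alone has been characterised in one I-F1 system and may not apply to another. The original titres become usable if omitting Cas2/3 abolishes protection under the same conditions.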